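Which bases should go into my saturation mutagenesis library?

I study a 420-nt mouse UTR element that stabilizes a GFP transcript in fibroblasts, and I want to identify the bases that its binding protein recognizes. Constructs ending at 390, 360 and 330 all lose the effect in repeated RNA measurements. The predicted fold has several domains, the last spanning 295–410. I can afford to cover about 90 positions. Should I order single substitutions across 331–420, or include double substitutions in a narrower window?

Order neither yet, because your deletions have not shown that this window contains anything required. All three leave part of the last domain behind. That remnant could disable a core located farther upstream, and repeating the measurement would only repeat the interference. You could spend the whole library on dispensable sequence, then mistake mutations that disturb folding for protein contacts.

Make constructs ending at 294, 287 and 280, and continue inward by whole domains. Score each as (construct − no element)/(full length − no element), with a threshold drawn from the variation in your controls.

If one is reproducibly active, everything it lacks is dispensable in that reporter, including your proposed window. Use the shortest active construct as the boundary once deeper cuts, including loss of the next domain, stay inactive. Map the 5′ side, combine the trims, and confirm that the fragment acts through the same decay pathway. Then design the library within that core.

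There is too little evidence to say how likely recovery is. If none appears, the last domain remains a reasonable target.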